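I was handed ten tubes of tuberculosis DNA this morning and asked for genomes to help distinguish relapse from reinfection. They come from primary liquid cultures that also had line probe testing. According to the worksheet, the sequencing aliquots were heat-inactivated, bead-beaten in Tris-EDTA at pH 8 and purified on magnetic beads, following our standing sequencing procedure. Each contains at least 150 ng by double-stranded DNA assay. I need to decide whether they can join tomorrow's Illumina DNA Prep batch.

I first ask what lysed these cells. Had it been an alkaline diagnostic reagent, I would want a PCR screen and pilot libraries, because neither denaturation nor yield predicts the outcome. GenoLyse can work after precipitation and beads, while Xpert buffer can fail with plenty of measured DNA.

These aliquots, though, were broken mechanically in a mild buffer by our established procedure, so that question does not arise. I will set the input from the recorded concentrations, add all ten to tomorrow's batch, and make my normal library and coverage checks.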